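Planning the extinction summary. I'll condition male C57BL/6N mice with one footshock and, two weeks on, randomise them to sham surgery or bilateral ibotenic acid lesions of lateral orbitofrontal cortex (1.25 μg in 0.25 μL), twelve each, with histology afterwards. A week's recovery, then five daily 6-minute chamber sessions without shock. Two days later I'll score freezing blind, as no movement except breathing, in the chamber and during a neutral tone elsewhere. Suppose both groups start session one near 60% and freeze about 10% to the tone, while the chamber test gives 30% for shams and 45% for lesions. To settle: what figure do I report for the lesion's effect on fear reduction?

Your score responds to immobility, so a lesion that made mice less active could pass for persistent fear. To explain this result, though, it would have to add about 15 percentage points of stillness. That should show during the tone, where both groups freeze only 10% and there is ample room to rise, and probably at the start of session one, where both sit at 60%. Inactivity emerging only in a familiar chamber is possible, but nothing here points to it. The matching values also argue against stronger initial recall or generalised fear.

Some of the decline could reflect elapsed time, since you have no unexposed group. However, an established contextual memory usually fades little over another week, and both groups wait equally long. If the lesion had no effect on fear reduction, both should finish near 30%.

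Report that lesions reduced the decline in freezing by 15 percentage points: shams fell 30 points (60% to 30%) and lesioned mice fell 15 (60% to 45%). Give the confidence interval for that difference from the individual animals' changes, using comparable scoring windows. You can add that this is about half the sham reduction. It supports impaired extinction as measured at the two-day test, with the session curves helping to separate slower learning from poorer retention.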